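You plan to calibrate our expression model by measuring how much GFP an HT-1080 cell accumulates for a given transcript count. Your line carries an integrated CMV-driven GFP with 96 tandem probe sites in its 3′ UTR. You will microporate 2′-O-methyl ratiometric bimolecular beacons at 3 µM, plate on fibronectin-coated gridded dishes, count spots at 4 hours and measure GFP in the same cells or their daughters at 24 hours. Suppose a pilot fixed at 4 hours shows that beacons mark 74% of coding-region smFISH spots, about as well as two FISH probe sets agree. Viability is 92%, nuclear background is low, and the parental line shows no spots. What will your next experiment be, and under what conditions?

The pilot shows beacons marking 74% of coding-region spots, which is about the agreement between two FISH sets, so the shortfall does not indicate a beacon-specific detection problem. Low nuclear background and blank parental cells make false spots unlikely, and 92% viability argues against gross injury. Further optimization of counting would gain little.

All of that qualifies the beacons as a way to see transcripts. My calibration also requires that a labeled transcript go on making its normal amount of protein for the next twenty hours, which a pilot fixed at four hours cannot show. Each message may carry dozens of nuclease-resistant oligonucleotides, and delivery at 3 µM could keep new messages occupied too.

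Binding in the 3′ UTR should not directly obstruct elongating ribosomes, and 2′-O-methyl duplexes do not recruit RNase H. Even so, such a heavily coated tail could change translation or decay. If it did, I could obtain a tight relationship between spots and GFP with the wrong slope. Preexisting GFP would partly conceal the effect because it turns over slowly, so I need the increase in fluorescence.

Division is manageable by following cells on the grid and summing the daughters. Fluctuating CMV transcription will add scatter, but that is less dangerous than a bias shared by every measured cell.

My next experiment will therefore test whether labeling changes GFP output, comparing the targeting beacon at 3 µM with a chemically matched nontargeting beacon at 3 µM and buffer-only microporation. I will split one culture across these conditions on three separate days, keep the fibronectin dishes and illumination identical, and measure total GFP gained per lineage between 4 and 24 hours. As one check, I will count coding-region smFISH spots in sister dishes at both times to separate altered abundance from altered translation. I will begin calibration if GFP gain and transcript counts agree across conditions within about 15%. I am confident that this comparison should come first, although interference is only a risk and may prove negligible.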